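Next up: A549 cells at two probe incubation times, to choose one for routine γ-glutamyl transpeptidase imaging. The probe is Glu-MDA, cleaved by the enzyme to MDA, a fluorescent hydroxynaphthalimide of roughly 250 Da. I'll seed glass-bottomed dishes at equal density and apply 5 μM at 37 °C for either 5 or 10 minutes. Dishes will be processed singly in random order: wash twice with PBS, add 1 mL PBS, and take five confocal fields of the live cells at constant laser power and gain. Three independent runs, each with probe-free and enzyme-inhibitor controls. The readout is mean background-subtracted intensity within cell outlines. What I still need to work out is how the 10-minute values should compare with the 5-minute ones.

The 10-minute values should be higher, up to roughly twice the 5-minute ones, with inhibitor-treated dishes staying low at both times.

A549 cells have substantial GGT activity, and the bath holds a large reservoir of probe, so product should keep forming over this short interval. Doubling is what steady accumulation would give, and the increase will be smaller if cellular dye is approaching a plateau.

MDA is small enough that some could escape during washing and imaging. However, both groups get the same washes and five-field acquisition, and passive loss should remove about the same fraction from each, preserving the ratio. Processing dishes singly means none sits waiting in PBS, and random order keeps handling drift from favouring either time. Loss would have to be nearly complete within a few minutes to spoil the comparison, which is unlikely for an aromatic dye that partitions into cells.

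I'll use 10 minutes if I need the extra signal, or 5 if it already stands well clear of the inhibitor control.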